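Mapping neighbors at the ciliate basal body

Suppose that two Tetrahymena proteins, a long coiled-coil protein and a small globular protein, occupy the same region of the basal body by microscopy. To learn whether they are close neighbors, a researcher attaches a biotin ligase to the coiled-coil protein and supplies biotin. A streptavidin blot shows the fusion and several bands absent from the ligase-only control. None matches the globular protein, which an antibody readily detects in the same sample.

Move the ligase onto the protein that failed to appear, and repeat the labeling. The first blot cannot distinguish a distant protein from a close one that takes up little biotin. Exchanging the roles helps because a poor substrate can still carry an active enzyme and mark its surroundings.

Verify that the new fusion reaches the basal bodies, and retain the ligase-only control. Use antibody-probed strips from the same membrane to locate the new fusion, its untagged counterpart and the coiled-coil protein on the streptavidin strip.

Strong, specific labeling of the coiled-coil protein supports proximity, whatever the first blot showed. If both forms of the globular protein remain faint at the same time, it probably accepts biotin poorly. Do not discard this fusion for its weak self-labeling, since the labeled neighbor shows that it works. If the fusion labels itself well, consider whether tag position or local abundance explains the original absence. If neither protein labels the other, the question stays open.

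Evidence for such reversals is qualitative and comes from Dictyostelium γ-tubulin, so each ciliate protein needs its own test.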